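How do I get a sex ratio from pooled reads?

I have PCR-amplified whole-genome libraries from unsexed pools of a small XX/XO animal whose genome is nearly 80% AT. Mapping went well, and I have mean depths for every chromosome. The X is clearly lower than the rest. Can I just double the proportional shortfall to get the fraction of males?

Not until you know what females give. PCR can deplete an X that is slightly AT-richer than the autosomes, enough to explain your whole shortfall. Strongyloides ratti females can sit around 0.7 instead of 1, which is blamed on a GC gap of roughly two points.

This isn't seen consistently across labs, so check by putting several known-female samples through your exact library and mapping workflow. With their X:autosome ratio as b and your pool's as R, the male fraction is 2(1 − R/b), assuming equal DNA per animal.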